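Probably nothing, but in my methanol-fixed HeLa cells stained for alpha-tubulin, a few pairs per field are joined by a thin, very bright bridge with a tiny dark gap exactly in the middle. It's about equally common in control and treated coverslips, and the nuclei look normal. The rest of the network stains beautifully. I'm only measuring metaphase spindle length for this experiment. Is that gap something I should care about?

No, that gap is normal. Those pairs are daughter cells finishing cytokinesis, and the bright thread is the intercellular bridge, a tight bundle of microtubules left from the central spindle. The dark spot is the center of the midbody, where microtubules from the two sides overlap in a protein matrix so dense that antibodies can't readily reach the tubulin. The bridge therefore looks broken even though it is intact.

HeLa daughters commonly stay connected for an hour or more before abscission, so a few pairs per field is unsurprising in a growing culture. With normal nuclei and similar frequencies in control and treated cells, nothing here suggests a cytokinesis defect, and you don't need to change your fixation or add controls.

It won't affect your spindle lengths either, because these cells are well past metaphase. Just skip them and carry on selecting bipolar spindles with a tightly aligned chromosome plate. Measure pole to pole, either with both poles in the same focal plane or in three dimensions from a z-stack with steps of about 0.3 to 0.5 µm, since tilted spindles look shorter in projection. If you detect spindles automatically, require a DNA plate between the two halves, because a bright bridge can otherwise be picked up as a tiny spindle.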